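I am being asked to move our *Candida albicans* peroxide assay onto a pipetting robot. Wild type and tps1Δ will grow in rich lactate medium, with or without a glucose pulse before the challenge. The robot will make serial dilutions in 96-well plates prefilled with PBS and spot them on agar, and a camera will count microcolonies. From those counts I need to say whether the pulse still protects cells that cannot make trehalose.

Before programming the full run, I need to measure how well the cells survive the dilution wells. Lactate-grown tps1Δ loses viability in PBS within 20 minutes, and the camera cannot tell a cell lost there from one killed by peroxide.

Unchallenged wells will not necessarily rescue me. With d as the fraction surviving dilution, measured survival equals true survival × d(stressed) / d(unstressed). Those fractions are not known to match. If their ratio shifts after glucose, the apparent protection shifts too, however closely the robot's replicates agree.

These are my steps.

1. I will prepare both strains in all four states: untreated, glucose only, peroxide only, and glucose followed by peroxide.
2. The robot will dilute each sample equally into PBS, 1 M sorbitol and fresh growth medium, hold them for 20 minutes, and spot them. Sorbitol needs testing because full recovery in it is not established.
3. For every group, I will divide the diluent count by the medium count. Cells can divide in medium during the hold, so I will judge the mutant's shortfall against the wild type's.
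4. I will accept a diluent only if its counts stay close to those in medium and the mutant does no worse than the wild type in every group.

For the assay itself, the workable combination is sorbitol dilutions, matched prototrophic strains, and lower peroxide doses for the more sensitive mutant. Uridine auxotrophy might confound things because trehalose is made from UDP-glucose. I will adopt all three, since it is unknown which one changes the answer, and compare pulsed with unpulsed cells at the same dose within each strain.

The robot gets sorbitol if it passes. If it fails, I will find a diluent that does before making any claim that trehalose synthesis is unnecessary.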